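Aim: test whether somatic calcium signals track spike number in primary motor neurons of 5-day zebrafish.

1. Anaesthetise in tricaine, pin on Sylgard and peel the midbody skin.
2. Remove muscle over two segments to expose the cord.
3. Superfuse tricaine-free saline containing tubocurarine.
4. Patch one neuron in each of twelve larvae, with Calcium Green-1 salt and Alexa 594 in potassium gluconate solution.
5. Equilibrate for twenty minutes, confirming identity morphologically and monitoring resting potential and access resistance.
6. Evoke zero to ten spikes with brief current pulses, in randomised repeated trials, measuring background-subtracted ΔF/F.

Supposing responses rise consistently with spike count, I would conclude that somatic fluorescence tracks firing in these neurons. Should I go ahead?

The first question is whether the preparation leaves these neurons able to fire normally. Tricaine blocks sodium channels, but it is reversible, and superfusion with drug-free saline through patching and twenty minutes of equilibration allows ample washout. Tubocurarine prevents the contractions that would otherwise create movement artefacts scaling with spike number. It may also reduce central nicotinic input, but that matters little when spikes are driven by injected current and can be counted in the voltage record.

The indicator deserves closer attention. Calcium Green-1 binds calcium tightly, so it will prolong transients and may begin to saturate towards ten spikes. That would undermine a claim of linearity or an estimate of native calcium kinetics. The proposed conclusion, however, requires only that responses rise consistently, and serious saturation would appear as a plateau rather than create a false rise. Alexa 594 is spectrally well separated and insensitive to calcium, so slight bleed-through would mainly add to the baseline and shrink ΔF/F without changing the order of responses.

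Whole-cell recording can also cause drift through continued dye loading or calcium current rundown. Equilibration limits the former, monitoring reveals deteriorating recordings, and randomised trials stop slow changes from masquerading as an effect of spike count. The current pulses might admit some calcium themselves, but brief depolarisations to threshold should contribute little compared with full action potentials. Electrical coupling to neighbours is unlikely to contaminate the signal, because the indicator is large, charged and essentially confined to the patched cell.

None of these risks seems likely to mislead, so the experiment should go ahead as planned. A consistent rise across the twelve larvae would support, with good confidence, the conclusion that somatic fluorescence tracks firing in these neurons over the range and conditions tested.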